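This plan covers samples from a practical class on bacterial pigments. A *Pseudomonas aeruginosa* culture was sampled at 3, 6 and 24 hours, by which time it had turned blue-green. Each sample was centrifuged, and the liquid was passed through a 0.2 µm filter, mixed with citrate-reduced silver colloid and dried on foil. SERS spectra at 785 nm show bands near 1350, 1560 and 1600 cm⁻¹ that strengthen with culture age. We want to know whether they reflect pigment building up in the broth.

The usual approach is to match the bands to a pyocyanin standard and read them as pigment in the broth. Its flaw appears when cells are dried with the silver, because drying seems to release what they hold, and that signal need not follow broth colour. Here the filter removed the cells before drying, so the usual reading applies.

1. Dry pyocyanin standards, prepared in sterile medium, with the same colloid. Include medium and colloid blanks.
2. Average several positions around each dried ring and subtract baselines consistently.
3. Confirm that the whole pattern matches the standard and is absent from the blanks.
4. Plot the height of the band near 1350 cm⁻¹ against harvest time.
5. Measure a dilution of the strongest sample to check that the signal still responds to concentration, since silver sites can saturate.

If these checks pass, we will report the rising bands as pyocyanin accumulating in the broth. No cell-release controls are needed, because the drops contain no cells.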